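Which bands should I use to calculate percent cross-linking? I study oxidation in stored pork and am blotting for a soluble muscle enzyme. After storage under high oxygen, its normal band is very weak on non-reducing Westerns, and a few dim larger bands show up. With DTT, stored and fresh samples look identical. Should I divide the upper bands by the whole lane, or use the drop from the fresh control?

Best answer: Both could badly overstate cross-linking. Each assumes that your antibody sees oxidized monomer normally, yet a large loss below with little gain above suggests that it may not. The bulk of your enzyme could be at its normal size, awaiting reduction to become detectable. Your DTT result fits that possibility too.

Use a diagonal gel to find out. Block thiols with N-ethylmaleimide before homogenizing, add ladder to the extracts, and run fresh and stored samples without reductant. Only then reduce them, by warming the excised lanes in 500 mM DTT at 65 °C for 15 minutes. Vary the DTT to make sure recovery has stopped rising. Set each strip along the top of a new gel, add reducing buffer, run, and probe.

Enzyme that was always monomeric lines up with the ladder's diagonal. Formerly cross-linked enzyme falls below that line. Your percentage is about 100 × released signal/(released signal + diagonal monomer signal), measured without saturation.

Aggregates that never enter the gel are missed. Also, masking is inferred from qualitative work on a single protein, so let this gel tell you whether yours behaves similarly.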